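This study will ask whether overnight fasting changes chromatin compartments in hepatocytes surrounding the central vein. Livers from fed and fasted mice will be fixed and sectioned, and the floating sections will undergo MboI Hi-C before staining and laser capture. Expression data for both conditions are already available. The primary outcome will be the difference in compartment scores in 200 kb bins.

**Only sections cut at 8–10 µm will enter the comparison.** Thicker sections are more convenient to transfer, but MboI digests them poorly, and variable digestion could be mistaken for an effect of diet. For durability, blocks will receive 1% paraformaldehyde (4 h, 17°C) and a glycine quench. This allows thin sections to pass through 1.2% SDS (65°C, 1 h) intact.

**Digestion will be verified before capture.** Support for the cutoff is confined to one tissue, enzyme and fixation, so we will run our own MboI thickness series. Each batch must also show DNA shortening after digestion and recovering a sharp high-molecular-weight band after ligation. Micrococcal nuclease ladders will assess fixation only, because they also appear at thicknesses unsuitable for MboI.

**Libraries will be screened before scoring.** We will collect at least 600 nuclear profiles per sample, or about 300 diploid equivalents. We will investigate libraries with well under two-thirds valid pairs after deduplication, or well under four-fifths of those within chromosomes. Compartment scores will then be compared with mice as replicates.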